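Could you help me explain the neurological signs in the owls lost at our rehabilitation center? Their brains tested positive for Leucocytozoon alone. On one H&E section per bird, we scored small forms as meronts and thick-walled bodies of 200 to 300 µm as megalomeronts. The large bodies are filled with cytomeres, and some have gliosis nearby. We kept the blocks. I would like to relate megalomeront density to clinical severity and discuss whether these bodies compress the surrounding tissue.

Verify the large bodies before running that analysis. Some may be vessels filled with ordinary meronts, which would inflate your megalomeront density, lower your meront count and conceal obstruction as a possible cause of the signs.

Recut the blocks, pairing H&E with alpha-smooth muscle actin staining on consecutive 2 µm sections. Use normal vessels to confirm that the stain works. For each body, record actin at the wall, a host cell lining, erythrocytes inside an intact boundary, and branches or capillary connections. Search additional levels for a central body, meaning a greatly enlarged host nucleus.

Then rescore in three categories. Count an intravascular meront cluster where actin and vascular anatomy coincide, a megalomeront where one enlarged cell has a central body, and an undetermined structure otherwise. Record cluster diameters separately, along with occlusion, gliosis and inflammation.

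Only then compare each category, and the number of blocked vessels, with clinical severity. Clusters are barely documented and their frequency is unknown, so check whether your conclusion survives assigning the undetermined structures to either stage.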